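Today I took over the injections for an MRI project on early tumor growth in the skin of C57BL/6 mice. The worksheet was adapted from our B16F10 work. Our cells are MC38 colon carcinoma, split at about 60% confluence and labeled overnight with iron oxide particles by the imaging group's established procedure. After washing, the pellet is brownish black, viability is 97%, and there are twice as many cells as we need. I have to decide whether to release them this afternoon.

Pellet color says something about B16F10 because those cells make melanin, and make more as they become crowded and dendritic. In that line, black warns of poor tumor formation that a viability stain will miss. I would replace such a culture from the freezer and keep its successor under 80% confluence.

Does that reasoning reach my tube? These are MC38 cells, which do not make melanin. They have spent the night taking up iron oxide, which is dark, so this is the color I should expect. It tells me nothing about differentiation, and the splitting record is unremarkable. A new thaw would cost days and look just the same once labeled.

I will release the batch on the ordinary checks. Viability is good at 97%, so I will multiply the total count by 0.97, resuspend to the project's dose, and take the cells to the animal room on ice. I will inject promptly, check that each bleb sits within the skin, and keep the imaging schedule as booked.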